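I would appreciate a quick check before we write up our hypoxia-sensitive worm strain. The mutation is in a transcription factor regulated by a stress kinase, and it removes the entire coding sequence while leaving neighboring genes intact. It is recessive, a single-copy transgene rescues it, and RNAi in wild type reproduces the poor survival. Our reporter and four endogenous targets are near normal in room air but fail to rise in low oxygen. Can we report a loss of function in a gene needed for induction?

Normally one reads recessiveness, rescue and matching RNAi as loss of function, which can mislead when a missense protein is stuck repressing its targets. That requires a mutant protein, and your strain has no coding sequence left to make one. Knockdown in the mutant would add nothing.

Go ahead and report a null. Present the rescue and survival data, then the targets at both oxygen levels, and conclude that the factor is required for their induction. Keep the claim to induction, since normal expression in air leaves open what the factor does without its kinase.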